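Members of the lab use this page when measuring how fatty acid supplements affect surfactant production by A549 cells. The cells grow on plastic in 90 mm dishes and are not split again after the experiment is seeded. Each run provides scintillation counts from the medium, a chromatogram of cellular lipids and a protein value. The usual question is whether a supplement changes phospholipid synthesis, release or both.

1. Start each dish with 200,000 cells in low-glucose DMEM plus 10% serum, and feed at intervals of two to four days. Heavier seeding probably hastens deterioration.

2. Put a day 7 harvest in the calendar, or day 4 if phosphatidylglycerol is the priority. This choice matters most, because secretion relative to protein is greatest near one week, whereas phosphatidylglycerol synthesis keeps fading and is negligible by day 25.

3. Never wait for growth arrest, droplets or returning SP-A. These resemble differentiation but also appear as metabolism fails.

4. Give 0.5 µCi/mL carbon-14 acetate without serum for the final 48 hours, so that every run measures turnover over the same interval.

5. Multiply extracted lipid counts per millilitre by medium volume and divide by protein to allow for biomass. Inspect absolute chromatogram counts too, as percentages can conceal falling synthesis.

6. Test a nonradioactive well with annexin V and propidium iodide, because dying cells spill lipid.

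7. Under new conditions, sample days 4, 7 and 10, since evidence for the exact peak is limited.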